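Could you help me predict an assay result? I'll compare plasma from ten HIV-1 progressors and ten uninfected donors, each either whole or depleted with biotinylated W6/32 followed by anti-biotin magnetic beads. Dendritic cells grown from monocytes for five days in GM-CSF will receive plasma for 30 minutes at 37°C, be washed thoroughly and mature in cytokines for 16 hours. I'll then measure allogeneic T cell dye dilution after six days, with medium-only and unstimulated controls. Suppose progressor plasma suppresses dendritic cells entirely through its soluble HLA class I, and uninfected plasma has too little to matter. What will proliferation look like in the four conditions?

W6/32 recognises assembled HLA-A, -B and -C associated with beta-2 microglobulin, so it should remove the folded soluble class I that engages inhibitory receptors on dendritic cells. Under the stated assumption, efficient depletion removes the cause of suppression. Washing after the plasma exposure also keeps most plasma constituents away from the T cells, so differences should arise through the dendritic cells.

One concern is that leftover W6/32 could bind the dendritic cells' own class I and alter stimulation. To obscure the result, enough would have to escape capture, coat the cells and remain effective well into the coculture. Anti-biotin beads capture the antibody whether or not it carries antigen, so little should remain when beads are in excess. The cells are then washed and spend 16 hours maturing, during which they display abundant new class I. Much of the allogeneic proliferation also comes from CD4 cells recognising class II, which W6/32 does not block. A substantial effect is therefore unlikely, and it would be visible as a difference between whole and depleted uninfected plasma.

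Incomplete depletion is the other concern, since remaining soluble HLA would make the rescue partial. Plasma concentrations are roughly in the range of one to a few micrograms per millilitre, which an ordinary excess of antibody and beads can handle. Depletion only needs to bring the level down to about that of uninfected plasma.

Dendritic cells given whole progressor plasma should drive clearly reduced proliferation, with fewer T cells diluting the dye. Depleted progressor plasma should restore proliferation to about the medium-only level. Whole and depleted uninfected plasma should both give that same strong response, while unstimulated T cells remain largely undivided. The expected pattern is one low condition and three similarly high ones.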